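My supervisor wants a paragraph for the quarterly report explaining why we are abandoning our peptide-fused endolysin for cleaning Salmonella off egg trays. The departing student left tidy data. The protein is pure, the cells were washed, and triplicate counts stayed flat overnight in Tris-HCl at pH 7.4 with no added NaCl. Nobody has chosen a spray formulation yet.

What could I honestly write? Only that it didn't kill in one solution. Triplicates make that repeatable, but changing the buffer compound alone, or raising Tris by about half a pH unit, can turn a flat curve into several logs of killing. The reason is unsettled and I don't know how common it is, so I need to test ours.

I'll split washed cells, about a million CFU/mL, among Tris 7.4, Tris 8.0, HEPES 7.4 and HEPES 8.0, all 20 mM and adjusted at 37°C. Spare protein goes to pH 6.0, pH 9.0 and water. Samples get neutralized and plated at 0, 1, 3, 6 and 12 hours, beside matching storage-buffer controls that must stay viable. My threshold is log10(control CFU/treated CFU) of at least one, with empty plates entered at the detection limit.

If something passes, I'll titrate from 2.5 to 40 µM and confirm in three independent cultures. Cool, soiled trays will still need their own test. If nothing passes, my paragraph will say "no detectable killing" and list the conditions.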